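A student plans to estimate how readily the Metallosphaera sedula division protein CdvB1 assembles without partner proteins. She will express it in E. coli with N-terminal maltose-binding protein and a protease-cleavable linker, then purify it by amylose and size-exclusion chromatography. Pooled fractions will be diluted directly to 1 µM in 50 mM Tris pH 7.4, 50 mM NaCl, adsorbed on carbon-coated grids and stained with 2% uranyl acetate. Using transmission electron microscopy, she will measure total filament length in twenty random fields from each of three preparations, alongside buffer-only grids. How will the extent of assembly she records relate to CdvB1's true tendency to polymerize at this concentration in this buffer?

She will probably underestimate CdvB1's tendency to polymerize, and may see almost no filaments.

The linker is cleavable, but her protocol never cleaves it, so the grids receive MBP–CdvB1. Could the tag be harmless? That would require room for it all along the filament. CdvB1 is an ESCRT-III-like protein that assembles through closely packed contacts, and every subunit here carries a roughly 42 kDa solubilizing partner larger than itself. This is likely to hinder assembly in all three preparations, and buffer-only grids cannot reveal it.

She should cleave off MBP after purification, confirm cleavage by SDS-PAGE, and compare cleaved and uncleaved samples at 1 µM after equal incubation times.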